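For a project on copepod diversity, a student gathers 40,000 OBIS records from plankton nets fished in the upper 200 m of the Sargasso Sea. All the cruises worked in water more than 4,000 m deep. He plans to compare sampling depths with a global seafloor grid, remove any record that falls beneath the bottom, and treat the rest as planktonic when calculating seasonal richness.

He should go ahead with the ordinary filter and record how many rows it removes.

1. When does such a filter become costly?

It becomes costly in pooled, shelf-dominated data, probably because bottom samples lie so near the cutoff that minor errors push them across. About half the records with depths can then fail, while a coarse check against a 500 m contour rejects very few. Those two checks then need separate reporting.

2. Which fact makes this project different?

The nets stayed at least 3,800 m above the bottom. Ordinary errors in position, net depth or bathymetry cannot close that distance. Sampling depth minus seafloor depth will be strongly negative for every correctly entered record, so the planktonic label is appropriate.

3. How can he confirm that the filter behaved sensibly?

Reported losses are inconsistent across collections, so he should count his own, expecting almost none. Any failure here points to a gross mistake, such as wrong coordinates or a mistyped depth, and he can correct or remove it before calculating richness.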